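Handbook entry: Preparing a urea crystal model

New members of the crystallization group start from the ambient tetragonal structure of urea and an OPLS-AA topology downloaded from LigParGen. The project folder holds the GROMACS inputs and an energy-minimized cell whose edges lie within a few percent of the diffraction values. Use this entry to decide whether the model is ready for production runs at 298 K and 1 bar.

1. Compare the downloaded charges with tabulated OPLS-AA, and build a tabulated control. LigParGen calculates charges per molecule, effectively making a different force field. Expect it to turn crystalline urea into a dense amorphous solid. Its much stronger charges are the likely, though unproven, cause.
2. Run both models in periodic 5 × 5 × 5 supercells for at least 10 ns at constant temperature and pressure, scaling each axis independently. This step matters most, because minimization hides the collapse.
3. Inspect the packing. Disordered molecules that neither translate nor rotate are amorphous. Modest excess density alone is tolerable.
4. Only after confirming order, calculate E(crystal)/N − E(isolated molecule) from mean potential energies, for N molecules. Even collapsed urea can match the sublimation enthalpy in magnitude.
5. Repeat from another polymorph and at higher temperatures, because short runs can stay trapped.
6. Check density, radial distribution functions and diffusion in dilute through supersaturated solutions, using one water model. Dense, sluggish solutions suggest overbinding.

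Approve only a model that keeps the experimental packing and passes in solution.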